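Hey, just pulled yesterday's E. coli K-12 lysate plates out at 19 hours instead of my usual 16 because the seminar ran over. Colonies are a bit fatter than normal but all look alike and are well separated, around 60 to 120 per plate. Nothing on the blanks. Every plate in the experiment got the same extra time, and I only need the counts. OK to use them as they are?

Yes, use them as they are. Three extra hours gives K-12 bigger colonies but should make little or no difference to their number. The main risk would be neighbors merging, and yours are well separated, in a good counting range, with clean blanks. Every plate had the same time, so your comparisons hold too.

Count as usual and note the 19 hours in your notebook. If you can't get to them right away, bag them and keep them inverted at 4 °C, where they'll be fine for a few days.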